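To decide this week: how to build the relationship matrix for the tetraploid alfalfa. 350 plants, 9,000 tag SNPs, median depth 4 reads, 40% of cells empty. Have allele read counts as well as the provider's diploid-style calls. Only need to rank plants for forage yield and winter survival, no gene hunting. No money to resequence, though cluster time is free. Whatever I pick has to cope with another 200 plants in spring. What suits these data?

Build it from the read counts using expected dosages, since four reads can't support hard tetraploid calls.

1. Keep SNPs with reads in at least 30% of plants and minor allele frequency above 0.05. Remove likely paralogs with polyRAD's Hind/He statistic.
2. Run polyRAD as tetraploid, using IterateHWE, or IteratePopStruct for structured material, and export posterior mean dosages.
3. Rescale to 0 to 4 and build a tetraploid VanRaden matrix, initially leaving any gaps at the marker mean.
4. In spring, request counts at the same tags, rerun all 550 together and check a PCA for batch effects.

Cross-validate against a matrix made from raw allele read fractions with mean imputation, and keep that if they tie. With 40% empty, means can blur relationships, so also try refilling cells without reads by random forest (missForest). The gain is uncertain in tetraploids, so choose by prediction of each trait on identical folds, even if masked genotypes are recovered poorly.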